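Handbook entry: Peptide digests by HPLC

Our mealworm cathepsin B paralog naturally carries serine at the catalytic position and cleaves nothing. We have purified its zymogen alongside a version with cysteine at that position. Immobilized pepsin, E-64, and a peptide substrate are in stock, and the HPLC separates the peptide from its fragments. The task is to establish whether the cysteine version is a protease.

1. Activate both proteins identically, sampling within the first minutes, because a revived enzyme may quickly digest itself.
2. Add pepstatin, remove the beads, and start digests immediately. Queue only quenched reactions for injection.
3. Call rescue when fragments reproducibly increase with processing and enzyme dose while parent and pepsin-only controls stay at background.
4. Check on a gel that processed parent survived, since a destroyed control proves nothing.
5. Do not require E-64 inhibition or probe labeling, because the paralog's other substitutions may impair binding despite working catalysis.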